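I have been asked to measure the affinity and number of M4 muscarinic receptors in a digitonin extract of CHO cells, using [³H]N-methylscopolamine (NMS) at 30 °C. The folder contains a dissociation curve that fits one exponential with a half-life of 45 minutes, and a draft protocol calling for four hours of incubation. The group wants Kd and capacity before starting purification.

Four hours covers five half-lives, but that rule assumes the sites keep their affinity. With M2 extracted from Sf9 cells in digitonin, NMS binding at 30 °C peaks around 20 minutes, then sinks to a level that holds from 9 to 21 hours. That preparation needs about 15 hours. Its sites apparently drift toward lower affinity, even though dissociation looks single-exponential. If mine do likewise, four hours could exaggerate affinity, capacity, or both.

I cannot assume M4 overshoots, so my first job is a long time course. I will follow specific binding below, near, and above the expected Kd, sampling frequently for an hour and then at 3, 6, 9, 15, and 21 hours. Early flattening might only be a peak.

If counts fall, what matters is where they finish. A steady, nonzero level favors redistribution, while continuing loss suggests inactivation. I will choose a time on the plateau at all three concentrations and check the endpoints against a separate saturation curve. If I suspect an unstable subpopulation, I will test whether saturating NMS added late restores binding.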